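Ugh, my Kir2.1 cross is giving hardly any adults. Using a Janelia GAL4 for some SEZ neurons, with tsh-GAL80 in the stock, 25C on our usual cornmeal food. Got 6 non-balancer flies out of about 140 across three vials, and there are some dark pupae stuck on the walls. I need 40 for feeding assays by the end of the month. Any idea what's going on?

Most likely Kir2.1 is silencing neurons needed for development or eclosion, so your flies die as late pupae. tsh-GAL80 spares the SEZ and misses some nerve cord cells.

1. Restrict silencing to adults with tub-GAL80ts. Raise them at 18C (about 19 days), then shift adults and controls to 30C for two to three days.
2. Check that tsh-GAL80 is still there by crossing to UAS-GFP and examining the nerve cord. If expression is unsuppressed, get a fresh stock.

Open a few dark pupae today. Dead flies without balancer markers support Kir lethality, while dead balancer siblings suggest a food problem.

If that timing is too tight, use GtACR1 at 25C, with three days of adult retinal feeding and green light during assays. Avoid scaling up the current cross, since rare survivors may be weakly silenced.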